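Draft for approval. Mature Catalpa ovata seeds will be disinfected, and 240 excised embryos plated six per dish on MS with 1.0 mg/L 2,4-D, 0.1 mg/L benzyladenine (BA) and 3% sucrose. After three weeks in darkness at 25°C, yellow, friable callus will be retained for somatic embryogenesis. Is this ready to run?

Comments. Every embryo is committed to one conventional medium and one selection rule. Such conventions vary in success between species, and a mismatch can leave nothing to subculture.

Here there are grounds for suspicion. Mature embryos of the related C. bungei give only brown, dying callus on this medium, for unknown reasons, whereas BA-rich medium gives green callus on over half of explants. That evidence covers one genotype, so C. ovata needs a pilot first.

1. Compare your medium with MS containing 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L BA, using three replicates of about 27 explants.
2. Score green, yellow and brown callus separately at 20 days, and keep green, compact pieces too.
3. Transfer them to DKW with 2.0 mg/L BA, 1.0 zeatin and 0.1 NAA, under 16-hour days.
4. Return yellow-green callus to MS with 1.5 mg/L BA, 0.2 zeatin and 0.1 NAA, and confirm that embryos form before scaling up.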